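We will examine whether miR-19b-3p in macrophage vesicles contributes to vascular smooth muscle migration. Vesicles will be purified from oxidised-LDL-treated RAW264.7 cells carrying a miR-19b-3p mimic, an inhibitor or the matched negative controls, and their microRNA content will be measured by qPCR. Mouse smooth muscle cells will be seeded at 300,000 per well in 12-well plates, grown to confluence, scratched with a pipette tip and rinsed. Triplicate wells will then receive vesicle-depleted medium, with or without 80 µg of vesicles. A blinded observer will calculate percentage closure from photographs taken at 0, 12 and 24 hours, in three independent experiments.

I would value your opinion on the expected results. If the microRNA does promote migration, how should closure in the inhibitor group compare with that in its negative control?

Let's follow the inhibitor from macrophage to scratch. It should lower functional miR-19b-3p in the macrophages and their vesicles. Since we give equal vesicle amounts, the smooth muscle cells then receive less of the migration signal than they do from negative-control vesicles.

We should ask whether division could confuse this, because new cells also fill a scratch. To reverse our prediction, the inhibitor vesicles would have to boost proliferation enough to outweigh slower movement. That is unlikely, since miR-19b generally favours growth, and we start with confluent cells and watch for roughly one doubling time or less. Division could enlarge the difference at 24 hours, but it should contribute little at 12 hours. An EdU count would size that contribution if we need it.

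Some inhibitor might also travel in the vesicles and block the recipient cells' own miR-19b-3p. That would push closure the same way, so it bears on where the microRNA acts without changing our prediction.

We therefore expect less closure in the inhibitor group than in its negative control, probably emerging by 12 hours and clearer at 24, provided the controls have not already closed. It may still exceed closure without vesicles, because the other cargo remains.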